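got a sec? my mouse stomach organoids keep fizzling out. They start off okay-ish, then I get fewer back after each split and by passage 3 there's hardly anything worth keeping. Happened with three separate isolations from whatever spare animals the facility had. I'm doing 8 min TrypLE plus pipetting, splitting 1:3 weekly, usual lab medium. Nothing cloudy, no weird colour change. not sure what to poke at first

I'd poke at the Wnt supply first, since fading over passages across three isolations is typical of weak Wnt or R-spondin. The TrypLE is a close second.

1. Borrow a proven batch of both (typically 50% Wnt3A and 10% R-spondin conditioned media), and check your recipe includes EGF, Noggin, FGF10 and gastrin. Make it up weekly.
2. Skip TrypLE and pipette into fragments, since single cells recover poorly. Add 10 µM Y-27632 for two days.
3. Split 1:2, only when the domes are full, so you aren't outpacing growth.

At the next split, compare old and fresh medium, each with TrypLE and with fragments. A week or two should show which matters. If all four fail, restart from a young adult's antrum with a different matrix lot.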